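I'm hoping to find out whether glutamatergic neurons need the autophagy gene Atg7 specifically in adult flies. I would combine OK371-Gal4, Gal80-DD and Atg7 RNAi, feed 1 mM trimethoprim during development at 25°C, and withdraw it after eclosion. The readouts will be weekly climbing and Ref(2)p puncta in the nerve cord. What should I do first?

First rear batches on 1 mM trimethoprim at both 18°C and 25°C, each with a control RNAi. With nSyb-Gal4 and Vps13D RNAi, the warmer condition allows developmental damage that mimics adult degeneration, and cooling greatly reduces it. Whether your driver behaves likewise isn't established. Score Ref(2)p before withdrawal as well as climbing on day 1, since behavior can miss weak knockdown. If the 25°C flies match their controls on both, keep your plan. Otherwise, rear at 18°C and report any early defect remaining there as developmental.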